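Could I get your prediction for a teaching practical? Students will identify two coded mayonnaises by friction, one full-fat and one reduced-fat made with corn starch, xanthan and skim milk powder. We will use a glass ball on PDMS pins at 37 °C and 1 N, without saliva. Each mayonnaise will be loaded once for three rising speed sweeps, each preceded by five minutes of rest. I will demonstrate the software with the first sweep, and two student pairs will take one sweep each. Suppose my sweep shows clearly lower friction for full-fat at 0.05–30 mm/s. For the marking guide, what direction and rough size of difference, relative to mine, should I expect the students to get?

Your sweep is the only one that meets fresh mayonnaise on clean surfaces, so I would start with what it leaves behind. In the full-fat sample, tightly packed droplets readily coalesce in the contact and spread oil over the hydrophobic PDMS. In the reduced-fat sample, fewer droplets sit in a watery phase of starch, xanthan and milk protein, so an oil film should form more slowly. That would explain your clear initial difference.

By the end of that sweep, though, both samples have been sheared at the highest speed, and nothing is removed. The pins keep rubbing the same track on the ball. Full-fat has little more to gain once the contact is oily, whereas reduced-fat can keep depositing oil, and very little is needed to coat such a small area. Its friction therefore has more room to fall.

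The five-minute rests will not reset this. Xanthan can recover its structure, but coalesced oil will not turn back into droplets or readily leave the PDMS. Meanwhile, any evaporation at 37 °C concentrates the sample and encourages further coalescence. The first pair inherits one round of this treatment, and the second pair inherits two.

Could the difference survive or grow instead? Without saliva there is no amylase to digest the starch, and dried starch or protein could raise friction. However, drying should mainly affect the exposed edge rather than the covered contact. Pin wear and thermal settling apply to both products, so neither gives much reason to expect a wider gap.

Expect a much smaller difference than yours: full-fat slightly lower or indistinguishable, probably under half your gap, and smallest for the second pair. I am moderately confident of the narrowing, less so of its size. Since the students' sweeps risk not identifying the samples, give full credit for a well-supported "cannot distinguish".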